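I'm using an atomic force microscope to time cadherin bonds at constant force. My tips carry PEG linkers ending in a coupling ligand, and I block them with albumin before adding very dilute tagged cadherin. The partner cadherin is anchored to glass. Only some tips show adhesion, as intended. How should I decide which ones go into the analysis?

Accept only tips that bind under load at least twice. Despite the covalent linker, cadherin may also adsorb to the albumin, hold once and get pulled away, so that you time the anchor's failure. Tally tips that adhere once as tested but inactive, and omit their lifetimes.

This precaution rests on limited evidence from beads, so check it on tips made without the coupling ligand but given the same blocking, tagged cadherin and washes. Cadherin-free tips cannot reveal adsorption. If the ligand-free tips bind repeatedly, strengthen the washes or require more events.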